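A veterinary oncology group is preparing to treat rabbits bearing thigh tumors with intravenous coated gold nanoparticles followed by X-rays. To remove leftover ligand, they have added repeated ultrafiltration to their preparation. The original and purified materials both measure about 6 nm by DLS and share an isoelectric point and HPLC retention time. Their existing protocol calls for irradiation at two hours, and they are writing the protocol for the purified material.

**1. Do these matches justify two hours?**

No. Purification may remove the smallest particles. DLS can overlook a 1–2 nm increase that, near the kidney's cutoff, prolongs circulation.

**2. How should size be checked?**

Compare both materials by Taylor dispersion. The size mechanism remains hypothetical, so animal measurements must follow regardless.

**3. What determines the timing?**

Measure gold after treatment doses of each at 1, 2, 4 and 24 hours and 7 days, using at least three rabbits per point. Choose high tumor content with low blood and muscle levels, because peak uptake can precede clearance.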